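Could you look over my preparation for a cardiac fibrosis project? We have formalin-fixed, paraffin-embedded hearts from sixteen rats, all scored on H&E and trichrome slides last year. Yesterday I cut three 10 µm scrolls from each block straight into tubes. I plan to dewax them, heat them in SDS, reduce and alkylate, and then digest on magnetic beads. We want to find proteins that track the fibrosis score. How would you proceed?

Histology scores come from sections that are stained after leaving the block, so those dyes never reach the remaining tissue. Your scrolls are therefore unstained. Protein clean-up has to move ahead of reduction and alkylation when H&E-stained tissue is itself lysed, because yield can otherwise drop steeply, most likely owing to eosin. That does not apply to your tubes, so go ahead with your plan.

1. Dewax the scrolls and de-crosslink them in 2% SDS with 300 mM Tris at pH 8.
2. Treat the cleared extract with DTT, followed by iodoacetamide away from light.
3. Add a tenfold mass of SP3 beads over protein, bring acetonitrile to about 70%, and mix for 10 minutes.
4. Wash in two changes of 70% ethanol and one of acetonitrile.
5. Digest in 50 mM ammonium bicarbonate at 37 °C, using 1:50 trypsin overnight and another equal portion for four hours.
6. Clean up and quantify the peptides.

Randomize the run order, then test each protein's abundance against fibrosis score, correcting for multiple testing.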